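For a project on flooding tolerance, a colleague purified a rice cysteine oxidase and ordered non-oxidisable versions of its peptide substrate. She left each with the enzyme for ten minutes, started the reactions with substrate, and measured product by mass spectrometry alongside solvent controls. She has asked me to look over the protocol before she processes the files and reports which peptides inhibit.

These files alone may give the wrong answer, because every candidate reached the enzyme ahead of the substrate. Arabidopsis PCO4 can run several times faster after such exposure to an unreactive mimic, even one that inhibits when supplied with substrate. Solvent controls lack the mimic and cannot reveal how much inhibition has been masked. Whether the rice enzyme shares this behaviour needs checking.

She should take a few candidates and run each in two ways, once premixed with substrate and once premixed with enzyme. Holding times and final concentrations should match, and both versions need solvent and unrelated-peptide controls. She should sample early, fit each linear stretch, and divide by the corresponding solvent rate.

If the ratios agree, her original protocol is reasonable. If premixing with enzyme raises them beyond what the unrelated peptide shows, she should rescreen everything by simultaneous addition. Hits are then ratios below one by more than control scatter, confirmed by titration in that order. If premixing with enzyme lowers the ratios, she may have slow inhibitors.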